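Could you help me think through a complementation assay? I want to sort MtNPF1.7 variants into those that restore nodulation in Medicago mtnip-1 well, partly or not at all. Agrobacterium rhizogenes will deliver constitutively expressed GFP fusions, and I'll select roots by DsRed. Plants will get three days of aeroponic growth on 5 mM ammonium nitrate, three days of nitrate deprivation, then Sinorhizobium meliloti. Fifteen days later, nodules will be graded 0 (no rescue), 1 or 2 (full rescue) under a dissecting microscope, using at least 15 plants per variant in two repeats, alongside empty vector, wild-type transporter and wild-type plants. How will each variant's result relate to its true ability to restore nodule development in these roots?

If a variant were misclassified while all three controls behaved, the fault would have to lie in something specific to that variant or in the intermediate grade, which no control represents.

Scoring by eye is the first candidate, since a slightly impaired variant could pass as fully rescued. However, the mutant makes small, arrested, often brownish nodules, whereas rescue gives larger, elongating, pink ones, and these are ordinarily distinguishable by fifteen days. To spoil a three-way classification, errors would have to shift a whole grade across much of a set of thirty or more plants. That is unlikely with such distinct endpoints, although borderline variants may straddle adjacent grades.

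A second candidate is expression. DsRed shows that a root is transformed, but does not show that the transporter accumulates. Each hairy root is an independent transformation event, so an occasional poorly expressing root will lower a score without much affecting the overall distribution. A variant that is consistently unstable or mislocalised really does fail to rescue, and its GFP signal can help explain why. The wild-type fusion checks that the tag is tolerated.

Conversely, constitutive expression could let a weak protein supply enough activity for full rescue. This is plausible for mild alleles and limits extrapolation to native expression, but the rescue in these roots would still be real.

Each variant's result should therefore reflect its true ability to restore nodule development under these conditions, at the coarse resolution intended. Good rescuers should score mostly 2, like the wild-type transporter, non-rescuers mostly 0, like empty vector, and partial rescuers mostly 1 or a reproducibly intermediate mixture. The plan can proceed as described, grading only DsRed-positive roots and using the wild-type transporter as the benchmark for full rescue. The grades describe nodule rescue and should not be read as transport rates.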